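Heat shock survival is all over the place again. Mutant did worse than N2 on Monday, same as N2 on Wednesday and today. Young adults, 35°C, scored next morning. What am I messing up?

My best bet is uneven heating, since half a degree or a few minutes' difference in warming can shift survival a lot at 35°C. You may also have a mutant with no real phenotype, with Monday as the odd run. Compare N2 survival across the three days first. Big swings point to the assay, while steady, intermediate survival suggests noise or something about Monday's mutant plates. If nearly everything lived or died in the last two runs, they couldn't have shown a difference.

I'd tighten things in this order.

1. Make the heating uniform. Plates in an air incubator warm at different rates depending on stacking, position and door openings. Use equal agar volumes and submerge well-sealed plates in a circulating water bath, checked with a separate thermometer. Failing that, intermix the strains in a single layer on one shelf and keep the door shut.

2. Match the stages. Thermotolerance drops sharply around the onset of egg laying, so "young adult" is a risky window, especially if the mutant develops slowly. Pick mid-L4s and shock them 24 hours later, once both strains are laying.

3. Give them the same history. Keep both at 20°C, uncrowded, uncontaminated and fed for three generations, because earlier stress changes tolerance.

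4. Score consistently. Use coded plates and a fixed 24-hour recovery at 20°C. Heat-shocked worms can be alive but barely moving, so prod the head and tail and look for pumping. Censor any that dried on the wall.

Before comparing again, run N2 for 2, 4, 6 and 8 hours using your chosen setup and take the duration giving about 50% survival. Then test three plates of 30 worms per strain on three or four separate days, treating each day as one paired replicate. Include daf-2(e1370) as a resistant control if you have it. If that separates reliably and your mutant doesn't, the mutant probably has little effect under these conditions.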